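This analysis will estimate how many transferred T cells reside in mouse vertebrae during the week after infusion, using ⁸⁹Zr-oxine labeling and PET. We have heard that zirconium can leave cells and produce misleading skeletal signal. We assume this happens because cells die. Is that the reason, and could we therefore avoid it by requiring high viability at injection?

With labeled mesenchymal stem cells, escaped zirconium inflates bone and blood readings, and deferoxamine largely removes the excess. The metal may come from dying cells or leak from living ones, so high viability is no guarantee. Chelation helps in either case.

For T cells, we will first pilot deferoxamine against no chelator, including a week of culture measuring viability and label retention. If both hold and bone signal falls, the main group will receive 50 mg/kg intramuscularly 30 minutes before infusion and three times daily throughout imaging, alongside unchelated controls. Otherwise, vertebral cell numbers will come from donor-specific qPCR.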